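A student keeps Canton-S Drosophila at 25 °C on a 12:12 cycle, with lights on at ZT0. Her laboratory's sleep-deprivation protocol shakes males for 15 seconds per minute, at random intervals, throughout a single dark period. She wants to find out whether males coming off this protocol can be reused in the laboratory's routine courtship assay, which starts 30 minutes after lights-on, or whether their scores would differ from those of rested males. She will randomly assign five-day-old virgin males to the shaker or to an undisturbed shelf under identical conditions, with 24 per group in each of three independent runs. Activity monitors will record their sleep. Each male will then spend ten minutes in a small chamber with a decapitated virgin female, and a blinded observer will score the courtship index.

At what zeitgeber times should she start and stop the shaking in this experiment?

On a 12:12 cycle with lights on at ZT0, the dark period runs from ZT12 to ZT24, which is the next ZT0. The routine assay begins at ZT0.5, so a male coming off the laboratory's protocol has half an hour between his last shake and the start of testing. We need to decide whether anything calls for changing that arrangement.

The courtship index is the fraction of the observation period that a male spends courting. It could fall because he is sleepy, but also because shaking has stressed him, damaged his wings or left him grooming. If the student were claiming that sleep loss itself reduces courtship, she would need to separate these causes, perhaps by shaking another group during the day. Her question, however, is whether these males can be reused. A battered male and a sleepy male would both distort the routine scores, so every consequence of the shaker belongs in her comparison.

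The half-hour gap could work in the other direction. A short nap, or the burst of arousal at lights-on, might hide a deficit, and it is tempting to keep shaking until the moment of testing. Yet reused males would get that same half hour and that same dawn. If these restore normal courtship, that is a useful answer. Shaking until ZT0.5 could produce a deficit that never occurs in practice, while stopping before dawn could allow extra recovery and conceal one that does.

The remaining sources of a false difference are already covered. Courtship varies with time of day, but both groups share a light cycle and a testing window. A decapitated female gives little behavioural feedback, so her responses are unlikely to favour either group, and blinding keeps the observer's expectations out of the score. The monitors will document sleep, while randomisation and three independent runs guard against an odd batch of flies.

We can therefore be confident that the ordinary schedule is the right one. She should start shaking at ZT12, stop at lights-on (ZT24, or ZT0), and begin the courtship assay at ZT0.5 as usual.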